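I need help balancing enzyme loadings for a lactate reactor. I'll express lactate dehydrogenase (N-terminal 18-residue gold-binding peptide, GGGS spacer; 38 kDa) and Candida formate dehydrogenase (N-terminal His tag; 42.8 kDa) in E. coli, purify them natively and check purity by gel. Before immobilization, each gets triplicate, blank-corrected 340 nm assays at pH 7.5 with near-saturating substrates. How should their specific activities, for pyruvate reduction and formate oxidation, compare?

Lactate dehydrogenase should have much the higher specific activity, probably by one to two orders of magnitude. As rough estimates, expect 100 to several hundred U/mg for pyruvate reduction, depending on the enzyme's source and the temperature, against 2–6 U/mg for formate oxidation. One unit here is 1 µmol of NADH consumed or formed per minute.

The difference is intrinsic to the enzymes. Lactate dehydrogenase commonly turns over on the order of a hundred or more times per second in this direction, whereas Candida formate dehydrogenase has a slow hydride transfer step and manages only a few. With substrates near saturation, your assays will mostly reflect those turnover numbers. The subunit masses differ by only about 13%, so the comparison is nearly the same per mole as per milligram.

The tags could cost some activity, but to erase the gap, the gold-binding peptide would have to remove well over 90% of the lactate dehydrogenase activity. That is unlikely for a short peptide on a flexible spacer, attached at a terminus outside the active site of a natively purified protein. Even a severalfold loss would leave the order intact, and any penalty from the His tag would widen the gap. Your assays also measure the tagged proteins themselves, so any such losses will already be included in the numbers you use.

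Balance the reactor by activity units, with formate dehydrogenase making up most of the protein. For example, if you measure 200 and 4 U/mg, equal capacity takes 50 mg of formate dehydrogenase per milligram of lactate dehydrogenase, or about 44 subunits to one. Dilute the lactate dehydrogenase correspondingly more to get linear initial rates in the assay, then use your measured ratio as the starting point for immobilization.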